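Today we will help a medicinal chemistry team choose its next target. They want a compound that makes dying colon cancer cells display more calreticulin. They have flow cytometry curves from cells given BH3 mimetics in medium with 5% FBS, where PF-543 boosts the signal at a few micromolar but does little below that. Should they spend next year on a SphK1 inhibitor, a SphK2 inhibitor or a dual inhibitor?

A quick vote for SphK2 or the dual compound could spend that year on the wrong enzyme. Yes, PF-543 engages SphK1 at low nanomolar doses and SphK2 at around 1.25–2.5 µM. But think about what is in the dish. Serum contains sphingosine-1-phosphate, or S1P, the very product you are trying to eliminate. You can shut SphK1 down completely while the medium keeps delivering it.

So before anyone makes a molecule, change the serum. Plate for 24 hours, rinse, and treat in 5% delipidated FBS, keeping an ordinary FBS arm. Titrate PF-543 with and without mimetics for 20–24 hours. Keep the stimulus submaximal, because these cells may now be more sensitive. Within each medium, divide the combination's signal by the signal from mimetics alone.

Now look at 100 nM. If it enhances, SphK1 is a credible target. If you still need micromolar drug despite confirmed SphK1 inhibition, consider SphK2 or another target.

The masking explanation rests on thin evidence, so test it by adding S1P back. And remember that nanomolar activity may not survive S1P-rich conditions in vivo.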